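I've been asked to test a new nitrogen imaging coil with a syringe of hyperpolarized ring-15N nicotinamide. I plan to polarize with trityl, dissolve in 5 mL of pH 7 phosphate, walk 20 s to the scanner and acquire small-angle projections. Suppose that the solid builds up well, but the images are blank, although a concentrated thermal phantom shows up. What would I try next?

Both of those reassuring signals would come from inside a magnet, and neither tells me about the walk. Relaxation can be much faster in weak fields, and because the loss is exponential, a short exposure can erase everything.

Here the vulnerable spin is the ring nitrogen. Near neutrality its low-field T1 may be just 2–3 s, leaving around a thousandth or less on arrival. I could end up rebuilding a good coil. Proton exchange is the suspected reason, even though a pKa of 3.35 makes pH 7 look comfortable.

So I'll change the solvent first. This label can make the trip in ordinary water at pH 12–13, with no protective additive or carrier magnet, and its lifetime is still improving well past pH 9. D2O won't save a neutral sample, and in base it can lower both T1 and polarization.

I'll make 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13, and confirm that the dissolved sample reaches 12–13. A phantom needs no neutralizing. Since other labs report mixed results, I'll run one neutral and one alkaline syringe with identical timing before judging the coil.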